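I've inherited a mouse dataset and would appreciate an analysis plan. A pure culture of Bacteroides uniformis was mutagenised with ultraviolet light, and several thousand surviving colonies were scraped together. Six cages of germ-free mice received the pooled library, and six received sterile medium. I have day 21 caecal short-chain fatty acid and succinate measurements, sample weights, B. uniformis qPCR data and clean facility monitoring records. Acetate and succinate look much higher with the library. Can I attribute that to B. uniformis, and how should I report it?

Your design supports that attribution, provided the differences hold up in the usual analysis. Pooled libraries need extra scrutiny when they come from conjugation, since an E. coli donor can persist through selection and colonise without registering in the recipient's qPCR. Your mutants came from irradiating a pure culture. No donor was ever involved, so you can proceed directly.

1. Match each sample to its mouse, cage and treatment. Make sure the monitoring records cover the whole experiment.

2. Convert the qPCR results to copies per gram using the standard curve, dilution factors and extracted sample mass. Divide by target copies per genome to obtain genome equivalents. Confirm that the inoculated mice were colonised and that controls fall below the detection limit.

3. Review the metabolite calibration curves, internal standards and blanks. Express amounts per gram on a consistent basis. Flag values below the quantification limit, which are likely for some acids in germ-free mice, and avoid treating them as exact zeros.

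4. Compare the groups with cage as the experimental unit. You can analyse the six cage means per group or fit a mixed model with a random effect for cage. Consider a log scale if the spread grows with the mean.

5. Give effect sizes and confidence intervals, and adjust for multiple testing across the metabolite panel. Show individual animals in the plots, marked by cage.

6. If the increases hold, write that colonisation with the B. uniformis mutant pool raised caecal acetate and succinate relative to germ-free controls. Include the bacterial loads and describe how the pool was made.

Keep the conclusion at the level of colonisation. Caecal concentrations reflect both bacterial production and host absorption, so they do not give production rates, and a pooled comparison does not identify which mutations matter.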